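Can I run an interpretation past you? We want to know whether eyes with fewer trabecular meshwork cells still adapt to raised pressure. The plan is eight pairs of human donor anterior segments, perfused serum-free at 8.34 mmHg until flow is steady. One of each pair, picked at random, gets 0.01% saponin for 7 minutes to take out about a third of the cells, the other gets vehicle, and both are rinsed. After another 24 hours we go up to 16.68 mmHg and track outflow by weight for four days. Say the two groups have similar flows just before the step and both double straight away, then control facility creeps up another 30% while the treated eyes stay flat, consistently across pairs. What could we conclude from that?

Let's separate the two parts of the response. Doubling pressure should immediately double flow through an unchanged resistance, so both groups are behaving as passive filters should. The later 30% rise in facility is the adaptation. Serum-free medium, rinsing and time in culture are shared within pairs, and evaporation from the weighed reservoirs would not selectively produce a rise in controls.

Now we ask what saponin does besides killing cells. Could it damage the matrix or plug the meshwork with debris? Its main target is membrane cholesterol, and seven minutes at 0.01% should do little to collagen or proteoglycans. Damage big enough to bypass or clog the resistance should also show up as altered baseline flow or an abnormal immediate response to pressure. We see neither, and an exact cancellation of leak and blockage across eight pairs is unlikely.

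Could it instead disable the surviving cells, including those lining Schlemm's canal? This is the more reasonable worry, since pressure sensing involves membranes. However, cells that survive brief permeabilisation generally reseal quickly and can make their own cholesterol without serum. They have a rinse, 24 hours of recovery and four more days in which to respond. Transient injury should give us a delayed rise, whereas we have a flat line. Lasting injury is not excluded, but outright cell loss is the likelier explanation.

So we can conclude that partial cell depletion with saponin leaves baseline outflow intact but removes the measurable adaptation to doubled pressure over four days. That supports the idea that the meshwork needs an adequate population of working cells to adjust its resistance. We should confirm the extent and location of loss histologically, and avoid treating one third as a general threshold. Restoring the response by adding cells back would strengthen the attribution to cell number.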